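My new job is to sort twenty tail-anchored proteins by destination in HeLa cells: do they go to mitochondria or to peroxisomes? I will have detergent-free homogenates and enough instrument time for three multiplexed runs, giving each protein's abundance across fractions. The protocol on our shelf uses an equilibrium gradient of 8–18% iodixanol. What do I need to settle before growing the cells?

Everything hangs on one organelle pair, and it is a pair that runs close on that gradient in gently lysed osteosarcoma cells. There the gradient distinguishes them and gives the better overall map, but finely stepped differential centrifugation pulls them further apart.

That advantage isn't established for HeLa, and labs' results differ, with pelleting plus denser iodixanol working well in mouse liver. I need my own pilot.

I'll homogenise gently in isotonic sucrose, clear intact cells at 200 × g, then take nine successively harder spins up to 120,000 × g, saving every pellet and the last supernatant. All ten get blotted for mitochondria, peroxisomes, endoplasmic reticulum (ER), lysosomes and endosomes. ER matters especially, since many tail-anchored proteins live there and its profile lies near the peroxisomal one. Endosomal proteins can share that profile too.

Each replicate will occupy one multiplex, with every protein divided by its summed signal. I'll look beyond two principal components before calling anything overlapping.

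If both organelles reproducibly stand apart from each other and those neighbours, I'll use the pellets. If not, I'll pilot pelleting followed by denser iodixanol.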